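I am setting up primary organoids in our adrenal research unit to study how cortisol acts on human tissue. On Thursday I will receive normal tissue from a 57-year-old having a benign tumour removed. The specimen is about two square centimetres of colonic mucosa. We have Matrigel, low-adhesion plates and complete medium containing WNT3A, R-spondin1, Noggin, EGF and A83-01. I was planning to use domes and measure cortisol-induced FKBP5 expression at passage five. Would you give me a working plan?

The usual approach is to embed cells in Matrigel domes, and its weakness is that it favours cells able to build an organoid individually. Adult human adrenocortical cells instead assemble with one another. In gel they tend to grow adherently and are mostly lost at passaging, so they belong in suspension. Your specimen, however, is colonic mucosa. Its crypts contain self-renewing stem cells that thrive in matrix, so go ahead with domes.

1. Keep the tissue cold, trim away any muscle and fat, and wash small pieces in PBS with antimicrobials until the liquid is clear.
2. Rock the pieces in cold PBS containing 5 mM EDTA for 30 to 60 minutes.
3. Transfer them to fresh PBS and pipette vigorously to release crypts, checking the fractions under a microscope.
4. Spin the crypts at about 200 g for five minutes at 4°C, then resuspend them in ice-cold Matrigel.
5. Place a few hundred crypts in each 40 µL dome on a warmed 24-well tissue culture plate. Let the gel set for 15 minutes at 37°C.
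6. Add 500 µL of your complete medium, including 10 µM Y-27632 for the first two days. Feed every two to three days.
7. After seven to ten days, release the organoids in cold medium, break them into fragments and embed them again at about 1:3. Repeat roughly weekly.
8. At passage five, expose matched wells to cortisol or vehicle. Check your supplements beforehand, because standard B27 contains corticosterone and may raise the baseline. Extract RNA and measure FKBP5 against stable reference genes.

Crypts should seal into spheres within a day or two, and organoid numbers should rise after each split. If they do not, check crypt quality and WNT3A activity first. Passage five is comfortably within the lifespan of a healthy colon culture.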